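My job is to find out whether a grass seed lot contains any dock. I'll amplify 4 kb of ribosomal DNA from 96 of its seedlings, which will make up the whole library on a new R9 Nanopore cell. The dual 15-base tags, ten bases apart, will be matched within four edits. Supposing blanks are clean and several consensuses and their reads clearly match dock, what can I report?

That's a generous allowance for error-prone labels, so reads may change owners. Such mixing is probably why four edits gives roughly ten times the consensus error of two. To mislead me, though, it needs a question about exact bases or individual seedlings.

Mine concerns the lot, and every seedling comes from it. A dock read in the wrong bin is still a dock read from this lot, and a few percent error won't turn a grass into a convincing dock. I'll keep the planned setting, run the usual reference search, and on that result report dock as present.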